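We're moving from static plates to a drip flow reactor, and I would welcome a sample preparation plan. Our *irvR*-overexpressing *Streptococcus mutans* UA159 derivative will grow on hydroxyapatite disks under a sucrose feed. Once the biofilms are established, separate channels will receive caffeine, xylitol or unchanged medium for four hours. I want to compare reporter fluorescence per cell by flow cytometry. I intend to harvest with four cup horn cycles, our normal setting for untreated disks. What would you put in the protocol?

A treatment can change how firmly a biofilm holds together, so well-dispersed controls do not prove that treated samples disperse. In your strain, four hours of caffeine or xylitol can produce resistance to sonication, under drip flow as well as in static culture. A cytometer records a small clump as one event, while filtering or gating out aggregates could leave you measuring an unrepresentative fraction of the treated cells.

I would include these steps.

1. Set aside about three disks per condition for a pilot, with the same feed and exposure as the main run.
2. Give them your four cycles. Before any filtering, examine each suspension under a microscope for aggregates, and examine each disk for attached residue.
3. If clumps and residue are similarly scarce in all three conditions, keep your current harvest.
4. If any condition disperses poorly, try extending sonication first, for example two cycles at a time. A workable recipe for single-cell imaging uses a 5 mm disk in 750 µl of phosphate-buffered saline, with 12 cycles of 10 seconds on and 10 seconds off at 100% amplitude in an ice-cold cup horn. Treat it as a starting point, since its effects on recovery, viability and fluorescence have not been established.
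5. Image and plate all conditions at every step, including the controls. Breaking up clumps tends to raise colony counts, whereas a decline with further cycles suggests damage.
6. Follow the brightness of single control cells across the same steps, to see whether sonication itself shifts your signal.
7. Identify the fewest cycles that disperse the most resistant condition without lowering viability in any group.

Write that cycle number into the protocol for every channel. If no number meets both requirements, leave cytometry aside and measure the reporter by confocal imaging of whole biofilms.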